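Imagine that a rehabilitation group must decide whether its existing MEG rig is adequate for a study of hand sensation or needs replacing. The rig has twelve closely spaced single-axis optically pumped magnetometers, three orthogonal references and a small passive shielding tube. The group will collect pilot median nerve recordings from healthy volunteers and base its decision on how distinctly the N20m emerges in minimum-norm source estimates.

**1. Why could judging the rig after reference regression alone prompt a needless purchase?**

It generally understates what the rig can deliver. Without first-order homogeneous field correction (HFC), which subtracts fields that appear uniform across the array, expect only about a third of the best source signal-to-noise ratio (SNR) available with it.

**2. HFC roughly halves the sensor N20m. Does that count against it?**

No. Distinctness depends on signal relative to noise, and the noise generally shrinks by a larger proportion. SNR therefore generally rises at sensors and sources, while source amplitude falls only a little.

**3. How should the group reach its verdict?**

It should notch and band-pass the pilot data, remove bad channels, regress out the references, and epoch with and without prior HFC. Channels, trials and inverse method must match. For each volunteer, it should locate the highest sensor and source values of |peak mean − baseline mean| / baseline standard deviation. If HFC generally raises these, at plausible sites across the group, it should judge the rig on corrected data. Mixed results call for presenting both versions; otherwise it should use the uncorrected data.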